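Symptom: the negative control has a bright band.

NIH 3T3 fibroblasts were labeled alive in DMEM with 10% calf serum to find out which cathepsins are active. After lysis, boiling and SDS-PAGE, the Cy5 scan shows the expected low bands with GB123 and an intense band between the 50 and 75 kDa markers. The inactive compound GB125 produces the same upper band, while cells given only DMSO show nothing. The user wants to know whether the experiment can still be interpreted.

**Likely cause.** The upper band is most likely albumin from the calf serum. It is natural to think that boiling in SDS strips off any probe that has not reacted through its warhead. Yet GB123 and its amide analog GB125 both label albumin strongly, and the fluorescence travels with it at about 66 kDa. Seeing this band does not by itself point to swapped tubes or contamination, and the experiment is probably sound.

**What to do.**

1. Look at the GB125 lane between 24 and 35 kDa. It should be clear. If it has bands there, investigate the reagents and loading before assigning any cathepsins.
2. Add the missing inhibitor control. GB125 tests only the need for a warhead, so dependence on enzyme activity needs its own test. Expose fresh cultures to 50 µM JPM-OEt or 0.1% DMSO for one hour, then to 1 µM probe for four hours. Do this for GB123, GB125 and, if available, quenched GB119. Keep the DMSO-only sample.
3. Scan without cropping. With GB123, the inhibitor should largely erase cathepsins B and L while sparing the upper band. GB125 should again show just the upper band. GB119 should show that band only weakly, seemingly because its quencher stays attached.
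4. Call a band an active cathepsin only if it passes both tests, meaning that it is inhibitor-sensitive and unlabeled by GB125.
5. Integrate those bands individually, and note the albumin signal on its own. Integrating everything exaggerates activity and underestimates inhibition, by an amount that must be measured on each gel.
6. If the upper band obscures your readout, try GB119, accepting that it detects mostly cathepsin L and little or no B.

**Limits.** This explanation is based on a small amount of qualitative evidence, and the mechanism is unresolved. Running probe with complete medium alone is a plausible, unvalidated test of serum origin. Other dyes, other scaffolds or low albumin carryover may give little or no band, so recheck the inactive control whenever the system changes.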